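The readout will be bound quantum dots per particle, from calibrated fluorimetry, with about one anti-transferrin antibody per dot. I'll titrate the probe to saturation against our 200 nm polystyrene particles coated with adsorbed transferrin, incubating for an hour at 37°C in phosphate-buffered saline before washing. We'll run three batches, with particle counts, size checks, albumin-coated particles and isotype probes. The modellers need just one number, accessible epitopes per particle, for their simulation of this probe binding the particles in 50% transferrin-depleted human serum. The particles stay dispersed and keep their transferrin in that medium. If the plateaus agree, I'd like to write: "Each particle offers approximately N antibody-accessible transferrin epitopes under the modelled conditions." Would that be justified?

The quantity required is the number of sites this probe can bind in 50% serum, while the quantity measured is the number it binds in saline. The statement holds if the count is reliable and carries over between those media.

The count itself is well supported. Titration establishes saturation, particle counts supply the denominator, size checks reveal aggregation, and albumin-coated particles and isotype probes estimate nonspecific binding. Probe size imposes a limit, since a 200 nm sphere has about 126,000 nm² of surface, enough for a few thousand transferrins but only a few hundred dots if each is around 20 nm across. One antibody may also engage two epitopes. The plateau therefore measures capacity for this probe, which is acceptable because the simulation concerns the same probe.

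The remaining step is the change of medium. Serum could aggregate the particles or displace their transferrin, but both are excluded by the stated facts. Free transferrin could compete for the antibody, but the serum is depleted of it.

Retained transferrin, however, is not necessarily exposed transferrin. Half-strength serum contains roughly 30 to 35 mg/mL of other proteins, which can adsorb in gaps on the polystyrene and associate with the existing coat. Many, including immunoglobulins and lipoproteins, are larger than transferrin, so the resulting corona can obstruct a bulky probe without removing any transferrin or destabilizing the suspension. Loosely bound proteins might exchange quickly enough to admit the antibody, but tightly bound ones would lower the plateau itself.

Every planned control is run without that corona. Three batches could thus agree closely and all overestimate the sites available in serum. The extent of masking is unmeasured and could be large, and a simulation given only the saline number would inherit the error.

The sentence is therefore not justified by the saline plateaus. The titration should instead be performed on particles pre-incubated in 50% transferrin-depleted human serum at 37°C, with that serum present during probe binding and the existing controls retained. The fluorescence standards should match the final washed samples, so that a change in dot brightness is not mistaken for a change in binding. That plateau is the number to give the modellers, reported as approximately N probe-accessible sites per particle in 50% transferrin-depleted serum.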